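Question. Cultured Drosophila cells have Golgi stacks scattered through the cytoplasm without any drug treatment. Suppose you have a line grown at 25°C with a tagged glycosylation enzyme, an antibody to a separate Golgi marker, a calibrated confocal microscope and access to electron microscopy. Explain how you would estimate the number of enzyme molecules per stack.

Model answer. The tempting shortcut takes the smallest visible object as the elementary unit. If some objects are multiples, their average overstates that unit. At hyperexcitable fly synapses, for example, spontaneous electrical events exceed the response to one vesicle, probably because several vesicles release together.

A Golgi spot is comparable to one such event. If a fraction f of spots are pairs, enzyme per stack is overestimated by a factor of 1 + f.

In nocodazole-treated human endothelial cells, f can be about one half, with each stack around 0.6 μm long. Pairs occur in insect cells too, but laboratories' findings are mixed, so neither figure should be borrowed. I would look for pairs and measure single-stack length by electron microscopy. I would then segment the deconvolved marker channel, divide each object's length by the single length, and round, never below one. Presumed pairs should be about twice as bright. Finally, I would divide summed molecules by summed stacks in each cell, and report f.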